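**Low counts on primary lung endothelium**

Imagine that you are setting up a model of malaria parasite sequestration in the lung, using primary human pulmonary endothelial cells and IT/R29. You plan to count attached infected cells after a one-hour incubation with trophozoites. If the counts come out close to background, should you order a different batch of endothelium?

**Possible cause.** The assay may be hiding adhesion. IT/R29 does bind primary lung endothelium when cocultured overnight from rings. On HBEC-5i brain cells, that protocol yields about eight times the near-background binding of the short assay, perhaps because rings reach the surface before rosettes form. Don't assume the same factor for lung cells.

**Check.** Outcomes depend on the laboratory, so test both starts on your present batch. Add unpurified rings at 5% parasitemia and 1% hematocrit in endothelial medium, using 500 µl per well of an eight-well slide over 70% confluent. Incubate overnight at 37°C in 5% CO₂. Give a second slide trophozoites for an hour in that medium. Keep both motionless, with adherent and nonadherent controls. Take off the chambers, prop both slides face down in warm, bicarbonate-free RPMI at pH 7.2 for 30 minutes, and read ten fields per well.

**Action.** Switch to rings if they are clearly superior, and retain the short assay if both bind comparably above background. If only the positive control binds, rule out washing losses before replacing the endothelium.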